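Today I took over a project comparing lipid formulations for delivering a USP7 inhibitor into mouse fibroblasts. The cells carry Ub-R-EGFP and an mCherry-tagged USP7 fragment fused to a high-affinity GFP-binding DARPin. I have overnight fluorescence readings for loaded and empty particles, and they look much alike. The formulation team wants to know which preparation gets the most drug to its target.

Green signal accumulates whenever the reporter escapes degradation, and a tightly attached enzyme can provide that escape without catalysis. Successful delivery could therefore be invisible, and a binder-only control could understate this background. I will make several single substitutions in the DARPin's binding surface, testing each with active, dead and no USP7 at matched mCherry. I want weakened binding that leaves only the active fusion bright. Since I am extrapolating from nanobodies in human cells, I will confirm that a validated free inhibitor lowers EGFP before comparing formulations again.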